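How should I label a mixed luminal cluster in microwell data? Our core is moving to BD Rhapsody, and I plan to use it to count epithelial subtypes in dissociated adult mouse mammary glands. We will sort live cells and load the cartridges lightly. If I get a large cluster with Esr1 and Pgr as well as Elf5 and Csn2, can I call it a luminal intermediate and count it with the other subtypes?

A barcode identifies a compartment, and two cells in that compartment are read as one. Light loading reduces chance pairings but cannot separate cells that arrive joined. In Chromium droplet data from adult mouse mammary epithelium, some clusters like yours show doublet signatures despite sorting, and can imply overall rates several times the loading estimate. Neighbors staying attached is the probable explanation. How well this finding and the screen below transfer to microwells isn't established, so use the numbers as starting settings and treat your cluster as suspect while you check it.

Begin with each sample clustered on its own, before integration or pseudotime. See whether the mixed group has more transcripts and detected genes than its two parents, and whether any marker distinguishes it.

Next, assign cell-cycle scores. Dividing luminal cells are also RNA-rich, but have genes such as Mki67 to identify them. Keep any group with distinctive markers or ordinary single-cell counts.

Then run DoubletFinder with 20% expected doublets, pN = 0.25 and pK tuned sample by sample, and look at whether the calls collect in your group.

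If suspicion remains, make a synthetic doublet by averaging the mean normalized expression of the hormone-sensing cluster with that of the alveolar cluster. Correlate this with your group's mean, using at least 0.99 as a working criterion. That number is insufficient alone, because related cells are already similar, so calculate the correlation with each parent too.

Remove the group only when high counts, absent markers, concentrated calls and the mixture match all coincide, and describe it as putative doublets. Afterward, pool the dataset's samples and go through everything again at 10%.

On loading day, set aside some suspension and stain it for nuclei and one marker per parent. Tally the double-positive objects by microscopy: attached pairs indicate doublets, and lone cells support true co-expression. Use the name "intermediate" only if the cluster survives the screen and the slide backs it up.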